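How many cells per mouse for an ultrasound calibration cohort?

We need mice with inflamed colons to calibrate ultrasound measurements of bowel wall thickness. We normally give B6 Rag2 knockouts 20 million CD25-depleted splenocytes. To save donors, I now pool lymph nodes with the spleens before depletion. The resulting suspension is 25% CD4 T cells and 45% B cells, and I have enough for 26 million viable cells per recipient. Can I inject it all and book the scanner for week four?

Hold off, because that dose may give you healthy colons. Each mouse would receive 6.5 million CD4 cells and nearly 12 million B cells.

Regulatory T cells (Tregs) are rebuilt after transfer, partly by conversion of conventional T cells. This can prevent colitis when three things arrive together: about 6 million conventional CD4 cells, B cells (10 million is enough), and CD25−Foxp3+ cells that escape depletion (about 1% of CD4 cells is enough). Even doubling your usual spleen preparation to 40 million can prevent disease, with every proportion unchanged. Purified CD4 cells still cause colitis at 6–10 million, so experience with those is misleading here.

I would proceed as follows.

1. Stain the depleted suspension for viability, CD4, CD25, Foxp3 and CD19.
2. Multiply total viable cells by each subset's fraction to get its dose per mouse.
3. Aim for about 3 million CD4+CD25− cells. This matters most. At 25%, you need 3 million ÷ 0.25 = 12 million total cells.
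4. If you want more T cells, deplete B cells or purify CD4 cells. Sorting out Foxp3+ cells with a reporter also removes protection, but mice may die before your scan.
5. Pilot the pooled preparation beside your established spleen dose, with histology fixed at about day 28. Protected mice may never reach a humane endpoint.
6. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28. As loose guides, expect 3–4% with disease and 8–9% with protection at day 28.
7. Classify the mice by histology, since severe colitis can coexist with weight gain and plentiful total Tregs. Congenic markers let you follow the converted Tregs separately.

The evidence for these numbers is thin and comes from spleen cells. Intermediate doses are unmapped, and microbiota or depletion efficiency may shift the threshold, so run the pilot before booking the full cohort.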